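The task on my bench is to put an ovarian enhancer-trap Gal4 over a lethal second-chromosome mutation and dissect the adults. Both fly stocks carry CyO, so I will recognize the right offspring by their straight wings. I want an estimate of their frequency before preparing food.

I can't simply assume one third, because the driver is an insertion whose chromosome may behave as a mutant. For instance, 109-30-Gal4 lies in *sickie* and fails to complement lethal sick^NP0608. Though only briefly reported, that means expecting few or no adults with both.

Other pairs need checking. I'll find my driver's host gene, see whether the mutation affects it, and count wings from a small cross. About a third straight means proceeding normally. With clearly fewer but healthy flies, I'll scale from that fraction. With none, I'll redesign.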